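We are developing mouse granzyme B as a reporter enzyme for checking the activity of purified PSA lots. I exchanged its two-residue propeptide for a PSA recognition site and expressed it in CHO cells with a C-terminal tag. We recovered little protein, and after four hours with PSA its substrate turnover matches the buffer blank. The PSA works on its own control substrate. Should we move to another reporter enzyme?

Give granzyme B another try with trypsinogen's acidic, enterokinase-cleavable segment added. Although that segment is foreign to granzyme B, it can make the difference between undetectable activity and a usable reporter. A simple propeptide exchange can fail even with a good site.

Build signal peptide, acidic segment, PSA site, mature granzyme B and C-terminal tag, placing the cut immediately before the first mature residue. Produce it alongside your present version, and measure both protein recovered and activity per milligram. This check matters because support for the design is limited, tag placement may contribute, and your enzyme and host may behave differently.

Follow PSA-treated and untreated samples for at least 24 hours, since granzyme B activation can take about a day to level off. Your signal window is treated Vmax divided by untreated Vmax. Verify processing with an immunoblot and N-terminal sequencing.

Finally, test any other proteases your lots might contain. Enterokinase can switch this reporter on despite the inserted site, and serum in a diluent can inhibit PSA.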